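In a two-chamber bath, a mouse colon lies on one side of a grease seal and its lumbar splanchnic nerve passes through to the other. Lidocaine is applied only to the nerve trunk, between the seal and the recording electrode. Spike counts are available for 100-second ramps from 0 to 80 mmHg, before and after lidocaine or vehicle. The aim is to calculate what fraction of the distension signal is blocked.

The recorded evoked count equals G × T, where G counts spikes generated in the colon and T is the fraction transmitted. Ramp length matters when a drug targets the substance P contribution to G, which is undetectable with brief ramps and emerges during prolonged, high-pressure filling. Here lidocaine reaches only the trunk, so it changes T and leaves G alone. The existing ramps therefore serve. After subtracting resting activity, G cancels in the ratio of counts, giving blocked fraction = 1 − (after/before). To correct for drift, first divide that ratio by the corresponding vehicle ratio.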